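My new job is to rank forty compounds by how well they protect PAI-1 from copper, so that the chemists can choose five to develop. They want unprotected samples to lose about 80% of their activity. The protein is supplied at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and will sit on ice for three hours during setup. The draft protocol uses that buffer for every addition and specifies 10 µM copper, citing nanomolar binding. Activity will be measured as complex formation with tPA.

The ranking is only useful if copper does enough damage for a compound to prevent, and this draft is unlikely to produce that damage. At 250 mM ammonium sulfate, even 1 mM copper should leave more than half the control activity after 30 minutes. Protective and useless compounds would look much alike. At 100 mM salt, the midpoint should drop to around 150 µM. The nanomolar affinity is no guide to dosing, because it describes a separate, apparently protective site.

I will therefore use the supplied buffer for the three hours on ice, and settle the challenge conditions before touching the compounds.

First, I will dilute two volumes of protein with three volumes of copper in 17 mM MOPS at the last moment. The reaction will then contain 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate. I will set the solutions beforehand to give pH 7.4 at 37 °C, since copper acidifies them.

Next, I will cover zero and 5–1000 µM CuSO₄ for 30 minutes at 37 °C, with a matching pilot in high salt. The evidence behind my estimates is slim, so this pilot must show that sensitivity returns on dilution.

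Then I will add equimolar tPA, run non-reducing gels and calculate the remaining fraction as complex with copper divided by complex in the matched copper-free incubation, both corrected for background. From a plot against log dose I will take the concentration leaving 0.2, which should exceed 150 µM. I will confirm it after the full three-hour hold, at the screening protein concentration.

Finally, I will test each compound with and without that dose, counting any salt it brings, since extra ammonium sulfate could pass for protection. The remaining fraction is approximately exp[−(k − k₀)t], where k and k₀ are the inactivation rates with and without copper. I will keep t fixed and measure half-lives for leading compounds that might change baseline stability before recommending five.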